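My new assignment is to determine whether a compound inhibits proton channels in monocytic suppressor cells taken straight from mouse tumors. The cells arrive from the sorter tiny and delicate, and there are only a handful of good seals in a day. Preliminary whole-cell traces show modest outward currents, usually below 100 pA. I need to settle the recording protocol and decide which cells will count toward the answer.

Above all, I should measure from ramps with leak removed sweep by sweep, and admit cells without a reversal test. Tails this faint are skewed toward zero by remaining leak, so my usual reversal and size standards would probably exclude many valid cells.

Starting from a −80 mV holding potential, the command will travel from −60 to +150 mV in two seconds, at 10–15 second intervals. I will extrapolate a line from the −60 to −30 mV segment, provided it is straight and channels are shut, and take the current above that line near +145 mV.

With the pipette at pH 6.2, my evidence for Hv1 will be reversible suppression and a higher threshold as the bath moves from 7.4 through 6.4, 6.2 and 5.7. About 75% inhibition by 200 µM ClGBI, saved until the end, will back that up.

In stable cells with signal well above subtraction error, I will report the fraction remaining at drug plateau beside time-matched vehicle. Ramps cannot separate block from shifted gating. Poor tolerance of long steps is only an impression, so any cell that supports steps and tails should get them.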